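**Study guide: Rejected evidence**

It is easy to mistake an angled whale photograph for a useless one. Side-on views suit fin matching, but sunken bite scars can show better obliquely, probably through shading. Rejecting those frames risks counting one whale twice. More generally, a grade designed for standard cases can fail perfectly informative ones.

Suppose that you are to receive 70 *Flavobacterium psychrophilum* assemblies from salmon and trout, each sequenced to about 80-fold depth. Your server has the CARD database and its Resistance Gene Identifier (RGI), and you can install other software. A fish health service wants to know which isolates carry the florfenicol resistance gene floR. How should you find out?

Here too a single grade can control admission, and its mistakes will fall on nonstandard cases.

| Whales | Genomes |
|---|---|
| Side-on requirement | RGI's bitscore cutoff |
| Readable oblique frame | Intact floR variant |
| Rejected photographs | Hidden Loose hits |
| Missed match | Missed carrier |

Missed matches inflate the whale count, whereas they lower the carrier count.

CARD's cutoff is tight enough to hide a full-length floR with 99% protein identity. Use `--include_loose`, then assess identity and coverage separately. Reasonable but unvalidated limits are at least 80% identity and 80–120% of reference length, with most of the reference aligned. Run ResFinder on all 70, retaining imperfect matches, and score intact genes supported by both tools as present.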